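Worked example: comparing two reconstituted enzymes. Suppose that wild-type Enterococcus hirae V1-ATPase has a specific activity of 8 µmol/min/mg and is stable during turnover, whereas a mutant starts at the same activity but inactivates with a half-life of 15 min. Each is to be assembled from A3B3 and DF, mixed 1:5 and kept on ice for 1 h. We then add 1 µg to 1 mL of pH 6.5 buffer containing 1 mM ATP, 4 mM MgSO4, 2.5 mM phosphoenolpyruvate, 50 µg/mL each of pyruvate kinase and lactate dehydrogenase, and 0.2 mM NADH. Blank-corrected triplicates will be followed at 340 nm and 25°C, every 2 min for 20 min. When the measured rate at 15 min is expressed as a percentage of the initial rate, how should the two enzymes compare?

What we actually watch at 340 nm is NADH disappearing, one molecule for each ADP produced. A flattening trace could therefore mean either a dying ATPase or an exhausted detection system. Let's ask what we would see with no inactivation at all.

One microgram of wild type turns over 8 nmol per minute, which in 1 mL is 8 µM per minute. We start with 200 µM NADH, leaving 80 µM at 15 minutes and 40 µM at 20 minutes. Absorbance in a 1 cm cell falls from about 1.24 to 0.50 and then 0.25, all readily measurable. Exhaustion would come at 25 minutes, so we would need about two-thirds more activity to run out by our comparison point. The remaining 80 µM is also well above lactate dehydrogenase's Michaelis constant for NADH, roughly 10 µM.

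Could slow coupling hide the mutant's decline instead? With the usual potassium present for pyruvate kinase, 50 µg of each coupling enzyme provides roughly several micromoles per minute of capacity, hundreds of times our demand. Even a substantial penalty at pH 6.5 leaves ample excess. We consume only about 6% of the phosphoenolpyruvate by the end, and ATP is continually regenerated.

So we expect the wild type to retain about 100% of its initial rate at 15 minutes and the mutant about 50%, using the local slope between 14 and 16 minutes. The mutant will have consumed only about 87 µM NADH, so its curvature reflects real inactivation.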